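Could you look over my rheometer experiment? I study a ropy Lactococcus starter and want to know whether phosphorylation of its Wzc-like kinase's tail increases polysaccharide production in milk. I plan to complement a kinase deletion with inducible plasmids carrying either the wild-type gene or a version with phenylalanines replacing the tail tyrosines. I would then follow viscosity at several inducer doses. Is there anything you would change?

Change the constructs first. Tail hydroxyls can link kinase subunits, so phenylalanine may separate them as phosphate does, reversing your interpretation at every dose. Keep the tyrosines, and express wild type or a Walker A lysine-to-alanine variant in hosts with and without the phosphatase. Back up viscosity with polymer measurements and blots for kinase and phosphotyrosine. If kinase inactivation raises output and phosphatase loss lowers it, phosphorylation inhibits production, while the converse indicates stimulation. The double mutant should track the inactive kinase. Trust your phenylalanine construct only if it does too.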